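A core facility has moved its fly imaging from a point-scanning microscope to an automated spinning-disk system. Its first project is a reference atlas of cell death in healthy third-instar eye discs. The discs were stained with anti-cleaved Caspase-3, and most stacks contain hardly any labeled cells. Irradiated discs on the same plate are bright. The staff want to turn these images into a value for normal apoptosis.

Stain sibling discs with anti-cleaved Dcp-1 before entering a low value. The reason follows from how the images arise. Roughly,

labeled area = apoptotic area × fraction the antibody reveals.

That fraction need not be equal in injured and healthy tissue. Caspase-3 staining can detect induced death well while leaving normal discs nearly blank, so the irradiated wells cannot establish baseline sensitivity. Neither a different camera nor more discs will recover cells that were never labeled. The factor to vary is the antibody.

Start Dcp-1 (Asp216) at 1:200, in separate wells because both antibodies come from rabbit. Locate the morphogenetic furrow with phalloidin. Missed progenitors may lie in a band just ahead of it, which whole-disc averaging would dilute, so outline only the anterior eye field on maximum projections. With settings and threshold fixed, calculate

index = Dcp-1-positive pixels in the outline ÷ all pixels in the outline.

Specific signal should nearly vanish on combined *reaper*, *hid* and *grim* knockdown. Laboratories disagree about the band, so check your own controls. If both stains are blank, report little apoptosis detected, which leaves open whether death occurs.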